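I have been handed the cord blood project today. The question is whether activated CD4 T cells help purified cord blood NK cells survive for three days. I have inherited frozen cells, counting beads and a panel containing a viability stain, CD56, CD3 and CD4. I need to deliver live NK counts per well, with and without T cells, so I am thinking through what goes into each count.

Each count comes from cells that have spent days touching their neighbours. NK cells can emerge carrying T cell CD3 and looking CD4-dim, so a double-negative gate would make living cells seem lost.

I will therefore stain the purified NK cells with CFSE before combining them, then count live, dye-positive singlets, including those bearing CD3 or weak CD4. I must confirm CD56 and check that division has not erased the label. I cannot assume how much cord blood cells acquire, so I will also tally what the double-negative gate would miss.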